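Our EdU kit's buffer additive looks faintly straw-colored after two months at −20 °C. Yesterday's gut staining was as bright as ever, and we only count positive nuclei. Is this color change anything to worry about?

No, a faint straw color is fine, and yesterday's bright staining shows that the additive still works. It is a reducing agent, typically ascorbate, that yellows as it slowly oxidizes. A small loss of activity is unlikely to change a count of clearly positive nuclei.

Keep using it, diluting it fresh each time and adding it to the cocktail last, within about 15 minutes of staining. Freezing the remainder in small, tightly capped aliquots will slow further oxidation.

Replace it if it turns deep yellow or brown, or if your usual positive guts get dimmer. Freshly dissolved sodium ascorbate, at about 10 mM in the final reaction, is a cheap substitute if it runs out before the rest of the kit.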